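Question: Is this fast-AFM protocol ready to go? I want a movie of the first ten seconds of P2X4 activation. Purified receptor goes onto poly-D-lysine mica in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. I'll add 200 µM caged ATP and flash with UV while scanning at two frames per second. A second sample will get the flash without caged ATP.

Best answer: Many people would ask about UV artefacts, but your flash-only sample will reveal those.

My concern is that the specimen is stuck fast and is also expected to move. Adhesion doesn't distinguish unwanted sliding from the rearrangement under study, so it can suppress both. An adhesive that carries charge may also keep some of the stimulus from its target.

In your protocol, the adhesive is poly-D-lysine and the stimulus is negatively charged ATP. How much either effect contributes is uncertain, but P2X4 on that coating needs about 1 mM ATP and at least several minutes to change visibly. Even complete photolysis would give you a fifth of that dose. Your ten seconds would very likely show nothing, and you might discard good protein.

Keep polylysine for still pictures, and record dynamics with weak adsorption. Treat freshly cleaved, uncoated mica with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes. Rinse into your buffer, adsorb the receptor for about 30 minutes, and rinse gently, leaving at least ten separate particles per field. Many will shift between frames. Locate and align them, then average about ten at each time after the flash to regain the detail.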